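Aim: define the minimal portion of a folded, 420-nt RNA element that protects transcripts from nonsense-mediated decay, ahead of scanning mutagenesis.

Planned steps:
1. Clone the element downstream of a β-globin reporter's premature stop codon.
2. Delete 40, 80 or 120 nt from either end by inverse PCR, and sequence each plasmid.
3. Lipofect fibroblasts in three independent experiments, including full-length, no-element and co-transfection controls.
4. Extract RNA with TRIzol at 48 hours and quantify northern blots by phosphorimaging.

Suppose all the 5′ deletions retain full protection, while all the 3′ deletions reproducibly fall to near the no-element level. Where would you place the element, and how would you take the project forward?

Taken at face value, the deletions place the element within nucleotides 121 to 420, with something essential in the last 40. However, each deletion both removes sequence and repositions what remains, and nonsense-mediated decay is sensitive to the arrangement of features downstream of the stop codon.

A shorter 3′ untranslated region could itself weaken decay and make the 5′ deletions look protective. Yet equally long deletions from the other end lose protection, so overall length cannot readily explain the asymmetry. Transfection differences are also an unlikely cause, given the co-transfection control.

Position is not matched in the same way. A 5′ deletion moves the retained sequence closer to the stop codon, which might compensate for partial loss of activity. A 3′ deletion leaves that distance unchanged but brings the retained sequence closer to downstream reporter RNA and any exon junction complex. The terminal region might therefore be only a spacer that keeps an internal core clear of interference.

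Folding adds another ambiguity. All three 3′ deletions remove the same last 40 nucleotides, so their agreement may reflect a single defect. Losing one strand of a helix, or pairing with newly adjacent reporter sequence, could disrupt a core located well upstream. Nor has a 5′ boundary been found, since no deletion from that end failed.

What would distinguish a required 3′ end from a harmful remnant? If a large dispensable domain occupies that end, all three cuts could leave pieces that mispair with the core. Filler sequence would leave those pieces in place, but removing the whole domain could restore protection. An inactive truncation is therefore ambiguous, whereas a shorter active one shows that the removed RNA is unnecessary.

Nucleotides 121 to 420 suffice in this reporter, but both boundaries remain open. Before scanning, extend both deletion series in steps of 20 to 25 nucleotides, continuing past the 3′ failures and including cuts just beyond whole predicted domains. Accept the present 3′ end only if activity never returns. Then combine the deepest active trims, confirm protection, and scan the shortest reproducibly active fragment.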